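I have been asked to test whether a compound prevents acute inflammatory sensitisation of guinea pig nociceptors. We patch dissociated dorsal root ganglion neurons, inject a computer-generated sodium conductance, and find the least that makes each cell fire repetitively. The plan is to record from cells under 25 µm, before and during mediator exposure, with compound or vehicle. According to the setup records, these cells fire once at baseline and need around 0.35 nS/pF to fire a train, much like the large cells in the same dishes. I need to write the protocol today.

The number that catches my eye is 0.35 nS/pF, which puts these small cells a long way from repetitive firing. Small neurons are a poor choice for this measurement when they start near their tipping point. Mediators tend to bring small and larger cells to a similar low endpoint, so a cell that starts low has little distance to fall, and a drug has little to prevent. In that situation I would switch to medium–large neurons. Ours start as high as the large ones, so I will keep the small cells as planned.

1. I will include cells that spike transiently at baseline and convert to repetitive spiking with added conductance, noting any that become unstable first.
2. I will keep temperature and virtual channel kinetics constant, and reset the membrane to −65 mV in every condition, because mediators depolarise it.
3. Using two-second steps, I will find rheobase to within 50 pA. I will raise the conductance, rechecking rheobase each time, until a rheobasic step evokes more than three spikes. That conductance divided by capacitance is the threshold, g*.
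4. I will repeat the search in the same cell during mediator exposure. A cell that fires repetitively with nothing added scores zero and stays in the data.
5. I will calculate Δ = g*(before) − g*(during) and compare compound with vehicle, with baseline as a covariate. Log ratios would fail at zero.

Having room to fall does not tell me how far these cells will fall, so I will begin with a vehicle pilot and some mediator-free recordings to measure drift. The pilot's mean Δ and standard deviation give the group size, about 16 × (SD/(fΔ))² for 80% power at the 5% level, where f is the fraction of block I want to detect. Then I can book the rig.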